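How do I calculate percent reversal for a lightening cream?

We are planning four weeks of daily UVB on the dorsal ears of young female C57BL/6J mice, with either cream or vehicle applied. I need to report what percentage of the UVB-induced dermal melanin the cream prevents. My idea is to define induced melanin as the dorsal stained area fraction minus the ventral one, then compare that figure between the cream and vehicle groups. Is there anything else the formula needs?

Best answer: In these mice, repeated dorsal UVB pushes ventral dermal melanin below its unirradiated level while raising it dorsally. Your definition counts both as induced pigment, so the denominator is inflated. A cream that merely lessened the ventral fall would even seem to prevent dorsal pigmentation.

Add matched, unirradiated mice with the same depilation, anaesthesia and vehicle. Stain all groups together, and score dermis and epidermis separately on each face. Then use the group means for dorsal dermis:

Percent prevented = 100 × (UVB with vehicle − UVB with cream) / (UVB with vehicle − unirradiated with vehicle).

Compare the ventral dermis with the ventral dermis of the unirradiated group too, and report it separately. A steady ventral epidermis is no reassurance, since that layer shows no detectable change even when the dermis falls.

If you want to say anything about the dermis overall, compare two-face totals across the groups first. For your headline percentage, use the dorsal formula above, and put the unirradiated group in the protocol now.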